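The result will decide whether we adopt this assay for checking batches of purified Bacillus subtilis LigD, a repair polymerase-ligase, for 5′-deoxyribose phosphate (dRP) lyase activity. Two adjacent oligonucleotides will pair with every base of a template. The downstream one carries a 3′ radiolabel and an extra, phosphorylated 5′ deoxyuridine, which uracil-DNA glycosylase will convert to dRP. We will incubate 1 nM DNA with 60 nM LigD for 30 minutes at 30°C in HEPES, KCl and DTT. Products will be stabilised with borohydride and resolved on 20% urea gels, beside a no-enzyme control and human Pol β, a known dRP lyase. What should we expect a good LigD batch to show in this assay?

The two oligonucleotides cover the whole template, so the extra deoxyuridine hangs off a nick. Glycosylase turns it into dRP, and a lyase then removes that sugar phosphate by β-elimination, leaving a 5′ phosphate. The 3′ label stays on the shortened strand.

That product sits directly beside the upstream 3′ hydroxyl, and LigD is also a ligase. Could it seal the nick and move the label into a longer band? Omitting ATP would not prevent this, because purified ligases are often partly adenylated, and at a sixtyfold excess just 2% charged enzyme would match all the DNA. But sealing also needs a divalent metal, and HEPES, KCl and DTT supply none. Trace contamination around a micromolar would be hundreds to thousands of times below usual working concentrations. The lyase uses Schiff base chemistry and needs no metal, so I expect removal to proceed with little or no sealing.

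Spontaneous loss of dRP could mimic activity. Near neutral pH at 30°C, though, its lifetime is generally hours or longer. Even a three-hour half-life would convert only about 11% in 30 minutes. The no-enzyme lane measures that background, and borohydride prevents further breakdown during electrophoresis.

The size change is small, about 200 daltons including one phosphate, but 20% urea gels resolve such differences on short oligonucleotides, and Pol β marks the product position. As for the enzyme excess, substantial conversion needs only one event per DNA molecule in half an hour. A rate of 0.1 per minute would give 95%. Moderately different batches could therefore look alike, which is acceptable for checking that activity is present.

A good batch should show a weakened dRP substrate band and a stronger, slightly faster band that comigrates with the Pol β product, clearly above the no-enzyme background. I am fairly confident that ligation will not obscure this in the stated buffer, and I would run the assay as planned.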